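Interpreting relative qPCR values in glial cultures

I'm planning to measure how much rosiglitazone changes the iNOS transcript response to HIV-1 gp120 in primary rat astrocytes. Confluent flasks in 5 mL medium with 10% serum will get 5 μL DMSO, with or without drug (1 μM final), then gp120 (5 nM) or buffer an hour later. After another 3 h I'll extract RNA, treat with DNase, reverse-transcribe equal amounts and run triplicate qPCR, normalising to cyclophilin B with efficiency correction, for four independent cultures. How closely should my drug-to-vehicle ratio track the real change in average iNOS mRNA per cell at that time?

I start from what relative qPCR was built for: comparable cell populations with similar RNA recovery and a steady amount of reference transcript per cell. Do these astrocytes qualify? They are confluent, come from the same culture within each comparison, and are treated for only four hours, so large changes in size or RNA content seem unlikely.

Could toxicity or proliferation distort the ratio? DMSO is 0.1% in both arms, 1 µM rosiglitazone is a modest dose, and three hours of 5 nM gp120 is unlikely to kill many astrocytes. There is little time for division, and normalisation cancels simple cell loss. A distortion would need substantial selective loss of iNOS-expressing cells, which I don't expect.

I also wonder about cyclophilin B, since a twofold shift would give a twofold error. It is an abundant, fairly stable transcript with no obvious reason to move that much so quickly, and its Cq at equal RNA input provides a check.

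I would expect your ratio to track the real change in average iNOS mRNA per cell closely, within ordinary qPCR error of roughly 20–30%, provided the gp120-induced signal is in the quantifiable range. That average covers the whole culture, including any residual microglia.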